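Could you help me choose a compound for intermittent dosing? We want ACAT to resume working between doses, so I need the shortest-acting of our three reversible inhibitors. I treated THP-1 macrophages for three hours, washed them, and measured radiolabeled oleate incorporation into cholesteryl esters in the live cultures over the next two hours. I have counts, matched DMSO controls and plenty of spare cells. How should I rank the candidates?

The natural first move is to rank them by when labeling regains the DMSO level. That could pick the wrong compound, because cholesterol piles up beside blocked ACAT and drives an overshoot after washing, even before recovery is complete.

Repeat the time course with CHAPS lysates. Dilute them into phosphatidylcholine and taurocholate micelles containing a fixed excess of cholesterol, then measure esterification of labeled oleoyl-CoA. Rank by how quickly activity per milligram approaches time-matched DMSO. Prior inhibition can survive this handling, but verify that for each candidate using unwashed cells, or dilution could masquerade as fast recovery.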